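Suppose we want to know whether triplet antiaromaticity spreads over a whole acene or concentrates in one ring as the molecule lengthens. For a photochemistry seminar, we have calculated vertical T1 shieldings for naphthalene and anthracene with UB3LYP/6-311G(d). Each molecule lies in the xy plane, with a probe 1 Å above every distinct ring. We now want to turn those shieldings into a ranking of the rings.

Start with an applied field B along z. It drives electronic currents that produce an induced field −σzzB at the probe. Antiaromatic circulation reinforces the applied field there, making NICS(1)zz = −σzz positive.

Those currents come from an approximate description of the electrons. Taking full π-space CASSCF, which includes nondynamic correlation, as the reference value N, write

N(UB3LYP) = N + d.

For these triplets, d is roughly 10–30 ppm, even when ⟨S²⟩ is almost 2. Setting N to zero shows that a nonaromatic ring can appear antiaromatic. Since d varies between rings, it does not cancel in a ranking and cannot be subtracted as a constant.

We therefore calculate N directly with state-optimized CASSCF-GIAO at the ground-state geometries, using ten electrons in ten orbitals for naphthalene and fourteen in fourteen for anthracene. We verify each state's symmetry and configurations and keep only the orbital shielding. This reference still omits dynamic correlation.

Without CASSCF, we run UHF-GIAO with unchanged geometry and basis, because its error usually has the opposite sign. Agreement supports a label, while modest values straddling zero suggest nonaromaticity. We report both, though they need not enclose N.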